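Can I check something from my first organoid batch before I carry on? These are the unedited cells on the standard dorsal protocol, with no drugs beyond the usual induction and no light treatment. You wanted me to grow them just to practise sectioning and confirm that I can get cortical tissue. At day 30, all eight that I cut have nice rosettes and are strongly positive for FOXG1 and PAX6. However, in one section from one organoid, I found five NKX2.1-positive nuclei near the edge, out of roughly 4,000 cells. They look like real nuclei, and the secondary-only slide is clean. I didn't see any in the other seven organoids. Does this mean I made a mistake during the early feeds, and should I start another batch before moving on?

No, this doesn't suggest a mistake, and you don't need another batch. Eight out of eight organoids with good rosettes and strong FOXG1 and PAX6 is just what this practice run was meant to show.

The five nuclei may well be real, but they are only about 0.1% of the cells in that section, and dorsal protocols commonly produce a few ventral cells. A patterning problem would show up as substantial NKX2.1-positive regions with PAX6 loss, usually in several organoids.

Note the finding, save the images and their settings as a baseline for later batches, and carry on.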